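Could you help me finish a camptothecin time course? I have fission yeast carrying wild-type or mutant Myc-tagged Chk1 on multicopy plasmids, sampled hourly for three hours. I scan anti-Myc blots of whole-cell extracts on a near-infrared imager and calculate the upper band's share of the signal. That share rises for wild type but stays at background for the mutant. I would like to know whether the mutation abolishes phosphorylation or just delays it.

Quantifying the shifted band is the usual approach, but a small phosphorylated fraction can stay below background at every time point, even when wild type registers. Collect enough cells for 10 mg of protein per sample, including untreated cultures. Immunoprecipitate with anti-Myc, then blot separately for phospho-S345 and Myc. Reproducible induction of even a faint phospho-band rules out abolition, and you can then examine its timing. Call S345 phosphorylation undetectable only if that band never appears, Myc recovery is comparable to wild type, wild type responds, and S345A and vector controls stay blank.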